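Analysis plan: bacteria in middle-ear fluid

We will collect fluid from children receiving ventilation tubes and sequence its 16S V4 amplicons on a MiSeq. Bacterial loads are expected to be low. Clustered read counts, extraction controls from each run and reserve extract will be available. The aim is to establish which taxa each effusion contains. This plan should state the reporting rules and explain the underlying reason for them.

**Rationale.** Minor contaminants occur inconsistently, with most species in a blank appearing in just one of five replicate PCRs. Removing control taxa would therefore leave many false positives. The inconsistency is known to originate before or during amplicon PCR, and not in indexing or sequencing. Its mechanism is unsettled. Very scarce molecules may enter some aliquots by chance, or amplification may itself be random. The rules below depend on neither explanation. They use the observation that a dominant contaminant often reaches all reactions and can serve as an internal reference.

**Preliminary check.** One blank extract will be divided into five before amplification, since later division would mask the inconsistency. We will determine whether all five share a dominant contaminant.

**Classification.** If they do, clusters with fewer than 50 reads will be removed, and the five most abundant contaminants in each of the run's extraction controls will be listed. For each effusion, C will be the greatest abundance of any listed contaminant in that effusion.

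- Taxa exceeding C will be accepted, regardless of low-level presence in controls.
- Taxa from 0.2 × C to C will be reported as likely only if absent from all blanks, as sporadic contaminants occasionally attain 0.8 × C.
- Taxa below 0.2 × C will be excluded, whatever the blanks show.

**Calibration.** Because 0.2 is not established across kits, blank taxa will be normalised to their replicate's top contaminant, and the cutoff placed where sporadic taxa start to increase steeply. It will be verified on a diluted, staggered mock community and reverified after reagent lot changes.

**Limitations.** Some true taxa below about ten copies per PCR will be lost, and low-load replicates may still disagree. Organisms that are themselves dominant contaminants cannot be resolved.

**Effusions without a reference.** If the blanks share no dominant contaminant, or an effusion contains none listed, load will be measured by qPCR. In respiratory samples, irreproducible taxa dominate below roughly 1,000–10,000 copies per sample, a guide we will check for ear fluid. Taxa will be accepted outright only at substantial loads. At low loads, we will run replicate PCRs and report only reproducible taxa not attributable to controls.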